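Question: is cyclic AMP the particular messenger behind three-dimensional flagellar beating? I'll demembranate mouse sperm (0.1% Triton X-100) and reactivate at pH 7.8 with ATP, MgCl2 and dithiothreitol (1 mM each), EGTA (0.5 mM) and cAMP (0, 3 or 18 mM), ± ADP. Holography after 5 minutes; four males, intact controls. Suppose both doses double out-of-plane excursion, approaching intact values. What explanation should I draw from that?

Triton removes the membrane and lets endogenous nucleotides escape, leaving the axoneme and anchored protein kinase A exposed to the bath. Added cAMP can then bind, remain free or be hydrolysed. The kinase responds at roughly micromolar concentrations or below, so 3 and 18 mM are both about a thousandfold or more in excess. At such levels selectivity is lost, and cGMP would probably activate it too. Equal responses suggest saturation and cannot establish specificity.

Residual phosphodiesterase could turn some cAMP into AMP, which adenylate kinase could convert with ATP into ADP, a dynein regulator. This is unlikely to dominate if the doubling persists with added ADP. Most cAMP stays free and adds ionic strength, but a salt effect should differ across a sixfold dose range. Holography finally records excursion, whichever route produced it.

The supported reading is that millimolar cAMP is sufficient to restore much of the three-dimensional beat, plausibly through protein kinase A. Whether it is the particular messenger remains untested. That requires titrating cAMP against cGMP from roughly 0.1 to 100 µM, with 5′-AMP as a control and matched pH. Much greater cAMP potency, with the response blocked by PKI peptide, would support the specific claim.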